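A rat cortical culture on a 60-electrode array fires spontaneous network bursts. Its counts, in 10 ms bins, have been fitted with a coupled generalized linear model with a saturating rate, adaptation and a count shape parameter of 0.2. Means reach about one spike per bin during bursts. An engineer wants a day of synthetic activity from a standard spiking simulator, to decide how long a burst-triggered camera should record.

Most people would copy the fitted parameters into Poisson units. To see why that could oversize the recording window, follow a burst.

Recurrent excitation lifts the mean count λ toward its ceiling, where activity sustains itself. Unusually large counts then add little drive, but consecutive empty bins remove it. Noise therefore seems mainly to end bursts.

For negative-binomial counts with shape r, P(0) = (1 + λ/r)^(−r). At λ = 1 and r = 0.2, that is 0.70, against 0.37 for Poisson. With fewer gaps, the high state becomes more stable, so expect frequent, prolonged bursts. Refitting under Poisson changes the couplings and tends to make bursts very sparse instead.

The export must therefore restore the gaps. A negative binomial is a gamma mixture of Poissons, so draw g from Gamma(shape r, scale 1/r) independently for each electrode and bin, then sample Poisson(gλ).

Check free-running durations against the recording before choosing the camera window. The evidence for lengthening is qualitative, so run both samplers to learn its size here.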